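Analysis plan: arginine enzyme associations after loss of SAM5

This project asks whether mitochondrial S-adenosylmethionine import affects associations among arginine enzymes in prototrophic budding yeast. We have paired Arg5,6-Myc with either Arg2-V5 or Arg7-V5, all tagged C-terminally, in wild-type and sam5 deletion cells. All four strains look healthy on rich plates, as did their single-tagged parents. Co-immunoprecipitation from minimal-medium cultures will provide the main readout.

Each pair must first qualify in each genotype. Individually harmless Arg2 and Arg5,6 tags can together make wild-type cells require arginine, although processing should leave the Arg2-binding kinase untagged. Deleting SAM5 can lift that requirement yet make the Arg7 pair fail. Evidence is limited to one strain background, and our tags may differ.

Washed doubles, singles and untagged controls will be spotted in tenfold steps from OD 0.5 onto rich medium and minimal medium with and without 1 mM arginine. Pairs that create an arginine requirement will be retagged and retested before we compare genotypes.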